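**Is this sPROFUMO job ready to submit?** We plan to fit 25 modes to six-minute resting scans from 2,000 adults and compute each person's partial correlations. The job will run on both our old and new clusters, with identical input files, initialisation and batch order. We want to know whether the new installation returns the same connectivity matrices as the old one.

**Best answer:** Random batching is the obvious worry, but you have fixed the order.

More interesting is the small, imposed number of components, since whatever a model cannot represent leaks into its remaining estimates. Rodent satiety ratios, for instance, allow nothing for food left from earlier meals, and so overcredit small meals. In cohorts like yours, 25 modes give denser, much less consistent connectivity than 100–150, probably because distinct signals must share a time course, creating spurious edges.

That would matter if you were interpreting the edges, and you would then want a larger fit with its extra modes verified as surviving. But you are asking whether two installations agree, and a faithful installation will reproduce spurious edges along with real ones. Submit it at 25 modes, match modes between the runs, and check that the matrices agree within numerical tolerance.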